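Fucoidan is meant to reveal how much nanoparticle uptake depends on a macrophage's scavenger receptors: block them, and see what disappears. Yet saturating doses in serum-free culture can also increase uptake of uncoated polymer particles. Nobody knows why, but the gain may mask the loss, making the receptors seem unimportant. In any field, a blocker reports the net result of all its actions.

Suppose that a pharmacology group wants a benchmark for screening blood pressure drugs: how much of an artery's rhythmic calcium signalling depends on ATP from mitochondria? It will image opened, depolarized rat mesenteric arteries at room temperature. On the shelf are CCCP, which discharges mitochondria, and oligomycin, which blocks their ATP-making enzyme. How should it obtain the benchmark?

Simply subtracting the signal under oligomycin would repeat the fucoidan assumption. Here the additional action has been identified, and it errs the other way. Blocking the enzyme can raise reactive oxygen species (ROS), which themselves suppress calcium oscillations. The benchmark would exaggerate ATP's importance, and CCCP, inhibiting by another mechanism, would appear to confirm it.

Because this oxidative mimicry is not seen consistently across laboratories, the group should look for it in its own tissue. It should apply vehicle and each drug at 1 µM, with and without 10 µM of the mitochondrial antioxidant MitoTEMPO. It should also measure total ROS, since a superoxide probe alone can miss the rise. Inhibition that the antioxidant relieves should stay out of the benchmark, and the remainder needs an ATP measurement before it goes in.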